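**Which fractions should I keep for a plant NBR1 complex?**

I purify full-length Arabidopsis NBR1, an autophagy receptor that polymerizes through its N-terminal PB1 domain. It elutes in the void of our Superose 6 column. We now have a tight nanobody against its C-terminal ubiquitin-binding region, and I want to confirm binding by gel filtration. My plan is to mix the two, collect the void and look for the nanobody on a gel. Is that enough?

**Best answer:** Collect everything from the void through the free nanobody peak, because your complex could elute much later than NBR1 alone. In the related receptor p62, a nanobody against the UBA domain can break up oligomers even though PB1 is intact. Losing subunits outweighs gaining about 13 kDa per nanobody, so sampling only the void could make a good binder look inactive.

First run wild-type NBR1, a PB1 mutant that cannot assemble, and the nanobody separately. Then titrate nanobody into fixed NBR1 until it exceeds the subunit concentration, with free nanobody well above the Kd. Look hardest at the mutant's position and slightly earlier.

If NBR1 leaves the void, check that it reappears at full length on gels, since precipitation and proteolysis also empty that peak. Confirm by counting large particles in negative stain.

The evidence for disruption comes from one p62 nanobody, so yours may leave NBR1 intact. Find out before building a degrader, because a disruptive binder may clear only cargo that is already densely clustered.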